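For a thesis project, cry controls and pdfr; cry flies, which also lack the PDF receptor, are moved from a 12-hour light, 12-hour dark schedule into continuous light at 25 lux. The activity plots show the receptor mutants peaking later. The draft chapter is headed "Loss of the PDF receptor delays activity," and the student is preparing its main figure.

That heading mistakes a result at one brightness for a general effect of the mutation.

**1. Why might the delay vanish in another incubator?**

Visual input persists without CRY, and losing PDF signaling makes phase sensitive to intensity. Bright light can erase the receptor mutant's lag and can reverse the lag of flies lacking PDF itself. Controls hardly change, so they give no warning.

**2. What should the figure show?**

It should plot the genotype difference at 30, 300 and 1,000 lux, with about 30 flies per group and other conditions matched. Use each fly's cosine peak from day two, since mutant rhythms soon weaken. Subtract circular means, mutant minus control, and wrap with ((difference + 12) mod 24) − 12. Bootstrap flies to compare intensities, repeat the series, and list periods and rhythmicity alongside.

**3. What can the student write today?**

"Activity peaked later at 25 lux, although brighter light may remove or reverse this difference." A general delay requires the same sign across intensities. A clock shift additionally requires PER measurements in clock neurons.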